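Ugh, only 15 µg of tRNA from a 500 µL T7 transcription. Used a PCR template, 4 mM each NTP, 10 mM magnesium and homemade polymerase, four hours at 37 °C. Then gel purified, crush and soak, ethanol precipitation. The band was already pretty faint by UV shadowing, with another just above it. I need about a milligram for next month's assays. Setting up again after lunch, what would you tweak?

Raise the magnesium to 25 to 30 mM. Your 16 mM total NTP chelates nearly all of it, and the faint band points to poor transcription.

- Use fresh 10 mM DTT, 1 mM spermidine, about 100 nM template and pyrophosphatase if available.
- Run 20 µL trials at 20, 30 and 40 mM magnesium for two hours, plus one with commercial polymerase to check yours.
- If all are weak, check the promoter and that the transcript starts with G. Otherwise, consider a hammerhead leader.

The upper band is probably N+1. Cut it away for now, and order a reverse primer with two 5′-terminal 2′-O-methyl residues.

Scale the winner to about 5 mL for your milligram, and soak the crushed gel twice to improve recovery.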